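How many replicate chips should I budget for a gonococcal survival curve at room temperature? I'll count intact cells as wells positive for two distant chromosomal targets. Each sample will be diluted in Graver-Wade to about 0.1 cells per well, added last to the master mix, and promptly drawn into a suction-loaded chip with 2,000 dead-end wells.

Crowded wells are the usual concern, but at your occupancy chance coincidences are few and correctable. Before choosing a number, notice that the things being counted meet the reagents while still sharing one tube. Anything that breaks there scatters its contents among compartments, and replication cannot average that away. Here, broken cells would mostly read as free DNA, probably understating survival.

PCR reagents can lyse gonococci, and adding the cells last only shortens their exposure. Load them first: for a 12 µL array, draw in 2.5 µL of medium holding roughly 250 colony-forming units. Follow with 8 µL of PCR mix containing 5 µL of 2x master mix, then seal immediately with oil. A cell that bursts now leaves both targets in one well. Run a pilot dilution series this way against plate counts, and set your replicate number from the scatter between its repeat chips.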